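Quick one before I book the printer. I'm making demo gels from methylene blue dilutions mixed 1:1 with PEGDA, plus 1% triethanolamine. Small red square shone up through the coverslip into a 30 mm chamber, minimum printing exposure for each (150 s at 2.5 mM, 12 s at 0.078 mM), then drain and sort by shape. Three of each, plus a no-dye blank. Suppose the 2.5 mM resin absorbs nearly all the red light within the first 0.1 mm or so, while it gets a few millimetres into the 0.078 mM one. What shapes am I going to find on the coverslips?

Light enters from below, so I expect gel to start at the coverslip and grow upward until the dose falls below the gelation threshold. Height is roughly the penetration depth times the logarithm of dose over threshold, and the penetration depths differ about thirtyfold.

Could the unequal exposures be what sets the shapes? Each is the minimum that prints, so the samples should sit at broadly similar margins above threshold. Time also enters only logarithmically, and the longer exposure goes to the resin I expect to be thinnest, so it cannot be creating that contrast.

I also wonder about bleaching, since triethanolamine photoreduces methylene blue and lets light advance. But the concentrated resin has 32 times the dye and gets only 12.5 times the light, so bleaching might thicken it somewhat without reversing the order.

I expect thin, flat, blue square films at 2.5 mM, roughly a tenth to a few tenths of a millimetre thick. With dilution these should become tiles and then pale blocks or stubby pillars, roughly a millimetre to a few millimetres tall at 0.078 mM, probably with rounded or tapered tops where the light fades. None should span 30 mm, and the blank should drain away.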